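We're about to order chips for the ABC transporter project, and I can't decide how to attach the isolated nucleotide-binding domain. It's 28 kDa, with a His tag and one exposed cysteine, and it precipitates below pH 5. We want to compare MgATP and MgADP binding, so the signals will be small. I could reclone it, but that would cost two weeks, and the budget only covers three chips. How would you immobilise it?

I would biotinylate the exposed cysteine and capture the domain on a high-capacity streptavidin chip. That gives a stable, oriented surface without low pH or recloning, provided the cysteine is clear of the nucleotide site and dimer interface.

Reduce the protein, desalt into thiol-free buffer at pH 7, and add a fivefold to tenfold excess of maleimide-PEG-biotin for two hours on ice. Remove free biotin thoroughly. Before using a chip, check that MgADP still gives a thermal shift comparable to that of unlabelled protein.

Aim for 3000 to 5000 RU, which gives a theoretical maximum of roughly 45 to 90 RU for these nucleotides. Block both the protein and reference channels with biotin. Keep 5 mM MgCl2 in the buffer and samples, neutralise the nucleotide stocks, and scout 1 µM to 1 mM. Running at 10 to 15°C helps preserve the protein and limit hydrolysis. Use fresh ATP, since contaminating ADP biases the comparison. You shouldn't need regeneration.

Crowded domains may dimerise and hydrolyse ATP, making its binding look weaker, though only if turnover rivals dissociation. Check a spare channel at a quarter of the density. If ATP's KD falls, test non-hydrolysable AMP-PNP on both, since an unchanged KD for it points to turnover.

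If labelling harms binding, use an NTA chip: load nickel, activate briefly with EDC/NHS, capture through the His tag at neutral pH, and block with ethanolamine. Plain His capture tends to drift too much for such small signals.

Order one streptavidin chip and one NTA chip, and save the third purchase for whichever works.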